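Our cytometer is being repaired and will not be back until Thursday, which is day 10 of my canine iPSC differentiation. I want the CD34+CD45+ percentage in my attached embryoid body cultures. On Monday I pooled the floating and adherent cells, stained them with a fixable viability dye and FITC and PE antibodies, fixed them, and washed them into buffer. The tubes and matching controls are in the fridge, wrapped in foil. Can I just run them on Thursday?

Go ahead on Thursday. A delay matters when these dog cultures are still growing, because the double-positive population of days 6–7 can disappear by day 9. Your cells were fixed on Monday, which was day 7, and cannot differentiate further.

Keep the tubes cold and dark. These dyes generally tolerate a few days of storage, which your matching controls will help you confirm. Set compensation, gate single cells that were viable at staining, and measure the double-positive percentage. Report it as a day 7 result, noting the acquisition date.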